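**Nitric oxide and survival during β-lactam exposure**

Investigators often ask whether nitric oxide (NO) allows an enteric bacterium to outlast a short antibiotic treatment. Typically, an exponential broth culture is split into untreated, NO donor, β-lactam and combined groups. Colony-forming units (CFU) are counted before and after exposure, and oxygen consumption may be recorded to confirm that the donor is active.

The same NO dose can protect most cells in minimal medium and few in rich broth. Killing seems to require proton motive force, which cells in broth apparently sustain even when oxygen consumption falls. A negative result in broth alone is therefore inconclusive.

Change the medium before raising the dose. Grow and treat cells in both broth and minimal salts with 0.4% glucose, matching density and aeration. Verify that the drug kills in both and the donor in neither. Calculate S = final CFU / initial CFU, then protection = log10(S combined / S drug alone). As a positive control, test a nonlethal uncoupler, about 50 µM CCCP, with and without drug.

After 15 minutes of NO, measure depolarization using 1 µM DiSC3(5) in buffer containing amino acids or glucose to match the medium. Include untreated and depolarized references.

Greater depolarization and protection in minimal medium indicate medium-dependent tolerance. If only CCCP protects, examine dose, donor decay and detoxification. Killing despite strong, lasting depolarization argues against the mechanism. Evidence is thin, rests on imipenem and does not exclude growth arrest, so monitor growth as well.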